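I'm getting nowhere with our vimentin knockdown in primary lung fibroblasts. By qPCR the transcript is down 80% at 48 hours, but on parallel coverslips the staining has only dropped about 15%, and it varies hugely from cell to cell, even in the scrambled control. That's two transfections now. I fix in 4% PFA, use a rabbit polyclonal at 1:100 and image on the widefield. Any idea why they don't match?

Most likely, 48 hours is too early. Vimentin is abundant and stable, so in slowly dividing primary fibroblasts the protein can lag days behind the transcript. In order, I'd consider these causes:

1. The old protein hasn't cleared. Sample on days 3, 5 and 7, repeat the transfection on day 3, and keep the cells subconfluent so that division dilutes existing filaments.

2. The staining is understating the drop. A polyclonal at 1:100 may add considerable background, as does widefield haze. Titrate from 1:200 to 1:2,000, avoid saturated pixels, and include a vimentin-negative line such as MCF-7. If that stains, switch to a monoclonal such as D21H3.

3. Cell shape is obscuring the change. The spread in your scrambled control suggests natural variation, so patchy transfection isn't the main explanation. Measure background-subtracted integrated intensity in a few hundred cells per condition, outlined with phalloidin, since vimentin-based masks miss the best knockdowns.

The quickest test is one time course with a western blot, qPCR and coverslips at each point. Lyse directly in SDS buffer, because mild detergents leave vimentin filaments in the pellet. A persistent band with low transcript means slow turnover, while a fading band with unchanged staining implicates the staining or analysis. If the protein remains high on day 7, move to lentiviral shRNA or CRISPR and allow about two weeks.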